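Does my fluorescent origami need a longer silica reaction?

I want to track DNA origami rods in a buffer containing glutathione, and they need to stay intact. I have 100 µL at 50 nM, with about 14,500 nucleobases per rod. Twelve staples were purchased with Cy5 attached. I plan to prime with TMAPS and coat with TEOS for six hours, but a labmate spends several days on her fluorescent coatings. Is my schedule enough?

The usual approach is to add the silica precursors and allow the standard TEOS reaction time. Its flaw appears when the feed includes a bulky functional silane. TEOS probably builds its network before much of the slower reagent gets in, so it can determine the coating's behavior even as the minor ingredient. That is why dye silanes are added afterward, and why degradable coatings use the disulfide silane BTDS with no TEOS.

Your dye is already attached to the staples, so no bulky silane has to compete for a place in the shell. TMAPS goes on first as the primer. Go ahead with your six-hour reaction.

1. Calculate the moles of nucleobases as concentration × volume × nucleobases per rod. Here, 50 nM × 100 µL × 14,500 gives 72.5 nmol.
2. Prime the rods with a sixfold excess of TMAPS, which is 435 nmol.
3. Add a 15-fold excess of TEOS, about 1.09 µmol, and rotate for six hours.
4. Purify the rods, keeping them away from light.
5. Incubate one portion with fresh 10 mM glutathione and another without it for three hours, then wash both.
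6. Transfer both portions, along with a bare control, into magnesium-free Tris-acetate-EDTA for at least three hours.
7. Examine them on a gel or by electron microscopy. The bare rods should fall apart, while both coated portions should survive, because TEOS silica has no disulfides for glutathione to cleave.
8. Image the coated rods in your tracking buffer to confirm that they are bright enough.

Coating results are mixed across labs, so run this check on your own batch before you begin tracking. If the unreduced coated rods fall apart, increase the dose and time until they are protected. Your labeled staples give you no reason to adopt a reaction lasting several days.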